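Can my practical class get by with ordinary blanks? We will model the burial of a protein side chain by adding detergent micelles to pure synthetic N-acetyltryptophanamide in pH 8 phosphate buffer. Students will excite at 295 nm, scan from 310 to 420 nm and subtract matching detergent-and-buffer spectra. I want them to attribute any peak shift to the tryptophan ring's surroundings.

A fluorescence spectrum comes from everything in the cuvette that absorbs the exciting light and emits. With proteins, that can include emitters missing from the blank. The BLUF domain of the light sensor AppA, for example, emits substantially near 345 nm under 295 nm excitation even with its tryptophans replaced. Your sample is one pure synthetic compound, with no tyrosine or co-purified protein, and your blanks contain every other ingredient. Subtract them as planned and have the students read a shift to shorter wavelengths as less polar surroundings.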